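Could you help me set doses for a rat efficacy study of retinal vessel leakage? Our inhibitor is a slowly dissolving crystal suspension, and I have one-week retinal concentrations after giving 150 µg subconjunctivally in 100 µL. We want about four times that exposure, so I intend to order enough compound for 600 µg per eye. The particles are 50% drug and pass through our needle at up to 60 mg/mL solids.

Before ordering more, try concentrating the present dose. Your minimum volume is 150 µg/(0.5 × 60 µg/µL), or 5 µL. A compact depot can give several times the retinal level of a dilute one. A wide bleb covers more sclera, but may also lose more drug to conjunctival blood vessels and lymphatics. The evidence is thin, so compare 5 and 100 µL at one week, changing only the saline and assaying what leaves the needle. Set efficacy doses from that result, since 150 µg may already suffice.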